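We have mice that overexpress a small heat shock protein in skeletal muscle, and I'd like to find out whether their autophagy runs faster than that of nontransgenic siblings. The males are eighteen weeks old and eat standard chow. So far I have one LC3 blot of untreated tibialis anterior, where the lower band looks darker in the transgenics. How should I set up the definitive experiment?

That darker band could reflect either more production or slower removal, so measure how much LC3-II builds up when colchicine impedes removal.

Your first job is to show a buildup in fed nontransgenics. It normally occurs, making fasting unnecessary for many genotype comparisons, but it hasn't appeared in everyone's hands. Give intraperitoneal vehicle or 0.4 mg/kg colchicine twice, 24 hours apart, and dissect a day after the second injection.

With a convincing rise, use the scatter to choose your numbers and repeat in both genotypes. Blot them side by side, loading about 100 µg and correcting to a loading control. Each genotype's flux is its colchicine mean minus its vehicle mean, and the genotype-by-colchicine interaction tests whether they differ.

Without a rise, call basal flux unresolved and resist trying 0.6 mg/kg, which can be fatal. Add vehicle and colchicine arms fasted during dosing, which you would also need for a question about induction. Get the fast approved, leave water available, watch the mice closely, and verify accumulation at the shortest workable duration. Those arms measure only induced flux.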